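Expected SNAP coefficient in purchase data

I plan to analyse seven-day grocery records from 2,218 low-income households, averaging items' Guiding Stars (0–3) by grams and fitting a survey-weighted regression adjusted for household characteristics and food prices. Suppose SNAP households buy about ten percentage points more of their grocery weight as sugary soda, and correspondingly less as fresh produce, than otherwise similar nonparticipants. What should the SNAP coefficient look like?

The obvious expectation is a negative coefficient. Sugary soda earns zero stars, while most fresh produce earns two or three, usually three. In a gram-weighted average, moving a tenth of the basket from produce to soda lowers the score by 0.10 times that gap, or roughly 0.25 to 0.30 stars. Since your comparison is already between otherwise similar households, adjustment should leave about that difference, provided the rest of their baskets are alike.

Could the scoring itself be responsible? Four rating levels blur differences between similar foods, and weighting by grams gives watery items such as drinks and produce considerable influence. To undo this result, however, another index would have to rate soda about as highly as produce, or uncover a large offsetting advantage elsewhere in SNAP baskets. These two foods sit at opposite ends of any reasonable nutrition scale, and nothing in your scenario supplies such an offset. The Healthy Eating Index or a calorie-weighted score would change the size and units of the gap while keeping its direction.

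The straightforward reading holds. Expect a SNAP coefficient of roughly −0.25 to −0.30 stars, which should be clearly distinguishable from zero with 2,218 households, even allowing for the survey design. It describes lower nutritional quality of purchases associated with participation, conditional on your covariates.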